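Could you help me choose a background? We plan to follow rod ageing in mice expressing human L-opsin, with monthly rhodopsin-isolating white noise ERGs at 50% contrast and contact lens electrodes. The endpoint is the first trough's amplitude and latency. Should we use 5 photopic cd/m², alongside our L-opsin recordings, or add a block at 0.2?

You'd be naming a wave by its position, under either of two adaptation states. Adaptation can change how an input travels through a circuit, so the same receptor needn't yield the same waveform.

At 0.2 cd/m², your trough should be the rod N1. At 5, it could be the main peak of a cone-like response turned over, and you'd spend months tracking the wrong component. Between about 2.5 and 10 cd/m², rhodopsin stimuli can evoke that inverted waveform at nearly the size of the direct cone response. Nobody has established why, and not every lab finds it.

Add the dim block, and check both levels in a pilot. Before marking peaks, overlay the brighter rhodopsin trace on the dim one and on the negated L-opsin trace. If it follows the latter, report it separately and keep it out of your rod ageing curves.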